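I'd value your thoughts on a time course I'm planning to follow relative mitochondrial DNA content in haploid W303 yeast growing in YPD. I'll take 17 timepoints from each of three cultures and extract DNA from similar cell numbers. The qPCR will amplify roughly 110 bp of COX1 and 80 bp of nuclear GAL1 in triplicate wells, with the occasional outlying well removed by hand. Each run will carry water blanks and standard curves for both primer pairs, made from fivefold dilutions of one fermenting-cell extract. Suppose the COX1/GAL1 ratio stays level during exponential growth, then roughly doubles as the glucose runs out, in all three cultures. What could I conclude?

Relative qPCR reads each target against its own dilution curve, which accounts for that primer pair's efficiency. Dividing COX1 by GAL1 then removes differences in DNA input. Using one short amplicon per genome could introduce a fixed bias, but that would apply to every timepoint and cancel in the fold change. An efficiency error would also be small over this range: a doubling is about one cycle, and mistaking 90% efficiency for 100% would turn a true 1.9-fold change into 2.0-fold. With samples inside the standard range, calibration could not plausibly create a level baseline followed by the same rise in three cultures.

You could conclude that mitochondrial DNA keeps pace with nuclear DNA during exponential growth, then roughly doubles per nuclear genome as glucose is exhausted. That timing fits the diauxic shift, when glucose repression lifts and cells turn to respiration. Plot each culture relative to its own exponential baseline, and report the fold increase with its spread across the three cultures.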